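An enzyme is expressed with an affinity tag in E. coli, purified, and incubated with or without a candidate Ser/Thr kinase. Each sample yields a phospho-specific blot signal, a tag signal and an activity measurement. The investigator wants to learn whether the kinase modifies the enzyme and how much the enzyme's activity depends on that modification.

The usual approach subtracts the no-kinase result from the kinase result, which misleads if bacterial kinases have already phosphorylated the enzyme.

Consider a single site. Let p be the fraction occupied at purification, and let the added kinase fill a fraction k of the remainder. Occupancy rises by only k(1 − p). If unmodified and modified enzyme have activities U and M, the starting activity is U + p(M − U), and the gain is k(1 − p)(M − U).

A negligible gain could therefore mean that the kinase fails, that phosphate has no effect, or that p is near one. Typical values of p are unknown, so you must measure it by intact mass spectrometry or drive it toward zero.

To do the latter, titrate lambda phosphatase until the phospho-signal stops falling, remove the phosphatase, and rephosphorylate a portion with kinase and ATP. Compare phospho-to-tag ratios and activity per amount of enzyme across untreated, mock, stripped and rephosphorylated samples, including a kinase-dead control. Stripped enzyme estimates U. Recovery with active kinase supports M exceeding U and argues against handling damage.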